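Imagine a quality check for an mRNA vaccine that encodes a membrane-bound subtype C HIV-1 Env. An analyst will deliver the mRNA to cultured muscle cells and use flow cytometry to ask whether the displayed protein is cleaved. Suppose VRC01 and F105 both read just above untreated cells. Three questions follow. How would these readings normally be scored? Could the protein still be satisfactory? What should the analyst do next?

1. Normally VRC01 is divided by F105, but two background-level signals make that quotient meaningless.

2. Yes. JRCSF Env expresses well and behaves as efficiently cleaved on transfected 293T cells, while its pseudovirus-neutralizing antibodies VRC01 and b12 barely stain it. How far this behavior and the following readouts extend to other Envs or cells is unsettled.

3. Choose an expression marker outside the CD4 binding site, such as PGT121 or 2G12, whose epitope is present. Assess PGT151 and F105 separately against it, with strong PGT151 and weak F105 favoring cleavage. Keep the construct under consideration meanwhile.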